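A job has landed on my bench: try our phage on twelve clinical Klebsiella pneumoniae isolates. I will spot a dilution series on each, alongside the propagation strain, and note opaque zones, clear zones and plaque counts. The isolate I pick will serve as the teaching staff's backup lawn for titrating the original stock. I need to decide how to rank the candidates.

Do opaque zones without plaques need any follow-up here? They would if I were defining host range. Some clinical K. pneumoniae isolates with that appearance raise the titre in broth, although most do not, and calling them all non-hosts can make the range too narrow.

But I am choosing a lawn for titration. It has to turn the original stock into countable plaques, and a zone-only isolate cannot do that, whatever it does in a flask. A day of broth culture would not change my ranking, so ordinary plating is enough.

I will use the same dilution series on all the lawns and calculate each apparent titre as plaques divided by the product of the volume plated in millilitres and the dilution, such as 10⁻⁶. Dividing by the titre on the propagation strain gives the efficiency of plating. Isolates without plaques drop off my shortlist, with no claim about their host status. I will confirm the best candidates on full plates and choose the one with an even lawn, distinct plaques and an efficiency consistently closest to one.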